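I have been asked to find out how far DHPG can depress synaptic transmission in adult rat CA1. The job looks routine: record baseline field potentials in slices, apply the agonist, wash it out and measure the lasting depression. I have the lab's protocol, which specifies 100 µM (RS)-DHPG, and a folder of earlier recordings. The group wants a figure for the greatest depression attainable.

Each recording samples one point on a curve that rises with concentration before flattening. Although 100 µM nearly saturates receptor assays, it yields only about half the attainable depression, because the EC50 is around 120 µM dorsally and 70 µM ventrally. Our old recordings therefore cannot supply the figure. I will apply 1 mM for ten minutes and give separate dorsal slices 3 mM. Those EC50 estimates rest on little evidence, so I will call my result a maximum only if the highest two concentrations produce similar depression.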